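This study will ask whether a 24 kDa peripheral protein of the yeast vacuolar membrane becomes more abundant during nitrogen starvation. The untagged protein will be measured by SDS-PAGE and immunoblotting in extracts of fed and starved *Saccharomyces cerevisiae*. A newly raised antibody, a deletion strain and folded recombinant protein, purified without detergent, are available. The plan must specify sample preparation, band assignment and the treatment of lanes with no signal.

An immunoblot can be blank because the sample was boiled, even when the target is a small, globular, membrane-associated protein. Native ComFC of *Helicobacter pylori* behaves this way with one antibody, for reasons still unknown. The effect has not been established for our protein, but boiling everything by default would leave us unable to tell heat-related signal loss from low expression or a poor antibody. The first blot will therefore determine sample treatment.

1. **Prepare extracts.** Wild-type and deletion cells, both fed and starved, will be lysed in the cold with protease inhibitors. Extraction will include no heating.

2. **Vary only the heat.** Each extract will be mixed with SDS sample buffer and halved. One half will be boiled for five minutes. Equal amounts of both will be loaded promptly on one gel, since proteases may remain active in the unheated half.

3. **Assign the band.** A band will count as specific only if it is missing from the matching deletion lane. Apparent mass will not decide this, because incompletely unfolded proteins can run at unexpected positions.

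4. **Handle blank results.** If neither treatment reveals a specific band, the result will be reported as inconclusive. We will add a dilution series of folded recombinant protein to unboiled deletion extract to estimate the detection limit.

5. **Choose the treatment.** If boiling reduces or eliminates the specific band, all study samples will be left unboiled, kept cold with inhibitors and loaded promptly. If the heated band is equal or stronger, all will be boiled, since heat then costs no signal and helps inactivate proteases.

6. **Measure the response.** Once a specific band is identified, we will normalise it to total lane protein within the linear range and compare independent fed and starved cultures, using the chosen treatment throughout.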